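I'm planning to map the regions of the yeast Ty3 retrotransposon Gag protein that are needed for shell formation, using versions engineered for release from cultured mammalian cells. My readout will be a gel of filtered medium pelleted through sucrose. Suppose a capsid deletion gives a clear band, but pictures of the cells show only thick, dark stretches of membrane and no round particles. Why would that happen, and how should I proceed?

The gel registers any Gag that gets out, passes the filter and sediments, so it can be positive when assembly is badly abnormal. The combination you describe occurs with HIV-1 Gag lacking its capsid N-terminal domain in HEK293T cells. It is established only there, and what carries that Gag remains unknown. One untested idea is that aggregates leave on scraps of membrane. Another is that irregular particles bud but escape notice in sections.

For your protein, compare the mutant, its undeleted parent and empty vector, taking pellets and cells from the same transfection. Fix the cells at 48 hours in 2.5% glutaraldehyde and view 60–80 nm sections by electron microscopy at 50,000×. Use the parent as your standard for size and shape, and repeat if it shows no particles.

Then image both Gag pellets, resuspended without detergent, before saying that no particles are released. Irregular Gag-lined vesicles would leave the cause unresolved, as either budding or resealed fragments could make them. If the parent makes spheres and the mutant shows only patches, report pelletable release with abnormal assembly, and keep that region in your construct.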